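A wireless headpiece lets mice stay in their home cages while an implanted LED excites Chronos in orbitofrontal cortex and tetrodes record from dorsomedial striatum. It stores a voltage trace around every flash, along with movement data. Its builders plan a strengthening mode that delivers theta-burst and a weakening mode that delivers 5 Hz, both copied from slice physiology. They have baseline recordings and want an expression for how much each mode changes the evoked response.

Model the amplitude on an electrode as A(t) = B × [1 + D(t) + P(t)] + noise. Here B is that electrode's baseline, D is fractional drift, and P is the fractional change caused by induction.

Inserting a slice value for P assumes that the light pattern alone determines it. But P also depends on the preparation, and it survives the move to awake animals in some cases while nearly vanishing in others. In this pathway, expect P near zero for theta-burst and 5 Hz, and strongly negative after minutes of 60 Hz. These expectations rest on little evidence, and experience differs among labs, so measure P with this device. The model supplies the steps.

1. Estimating B and P requires recordings on both sides of induction. Collect 30 minutes of each, using 15 ms flashes at 0.2 Hz and a fixed, reliably effective power.
2. The amplitude must exceed noise. Define it as the peak-to-peak voltage in the 100 ms following a flash, and accept electrodes where baseline values significantly exceed those from the 100 ms before.
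3. Dividing removes B. In one-minute bins, 100 × A / mean baseline A estimates 100 × (1 + D + P).
4. Time-matched mice receiving only test flashes have P = 0. Subtracting their change from the stimulated group's change therefore leaves 100 × P.
5. Electrodes in one brain share fluctuations. Average them first and calculate the confidence interval across mice.
6. Each protocol has its own P, so test both modes and five minutes of 60 Hz. That block contains 18,000 pulses, and a 400-pulse theta-burst at a similar pulse frequency cannot predict it.

Depression after 60 Hz shows that the system can register change, which makes a null result elsewhere informative. Check evoked spikes and the movement record as well. Finally, P combines synaptic and excitability changes, and describes only the period recorded.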